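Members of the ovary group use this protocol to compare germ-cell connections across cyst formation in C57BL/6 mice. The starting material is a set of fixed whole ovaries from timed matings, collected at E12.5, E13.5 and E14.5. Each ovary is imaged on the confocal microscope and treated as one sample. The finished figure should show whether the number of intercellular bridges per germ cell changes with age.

Most people begin by counting TEX14 rings, since TEX14 is the standard marker of stable bridges. However, bridges form first and acquire it later. Expect to miss about half at E12.5 but only about a tenth at E14.5, enough to make constant connectivity appear to nearly double.

1. Stain for RacGAP, TEX14 and a germ-cell marker, preferably with a membrane marker. RacGAP reveals the bridges that have yet to gain TEX14.
2. Set the z-step to 0.5 µm or less, because a bridge spans only about 1 µm.
3. Turn TEX14 off before identifying bridges. Count all RacGAP rings, and bars in side view, that join two germ cells. This step matters most, because insisting on TEX14 as confirmation brings back the whole age bias.
4. Inspect each candidate in three dimensions, since RacGAP also stains ordinary midbodies and remnants. Record the accepted total as B.
5. Turn TEX14 on and classify each bridge as absent, partial or complete. Add the last two classes to obtain T, because early recruitment is patchy.
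6. Confirm that almost all TEX14 bridges carry RacGAP. They should be a subset, so frequent exceptions call for a staining check.
7. Count germ cells (N) in the same volume, so that ovaries of different sizes can be compared.
8. Report B/N as abundance and T/B as the maturing or mature fraction for each ovary. Connections per cell are 2B/N, because each bridge serves two cells.
9. Determine T/B for every age and genotype. The expectations above rest on limited fixed-tissue evidence and may not match our antibodies or staging.
10. Judge changes in connectivity from B/N, noting that a RacGAP-only ring is not proven to be open or permanent. For Tex14-null tissue or ages around E17.5, use membrane staining or electron microscopy, because cells can remain joined without bridges.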